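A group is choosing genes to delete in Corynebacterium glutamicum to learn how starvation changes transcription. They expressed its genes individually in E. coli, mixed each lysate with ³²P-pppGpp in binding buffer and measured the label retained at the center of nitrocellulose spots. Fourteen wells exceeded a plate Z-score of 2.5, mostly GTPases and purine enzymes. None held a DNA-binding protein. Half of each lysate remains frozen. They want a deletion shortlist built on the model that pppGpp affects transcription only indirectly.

**1. What does the abundance of GTPases among the hits imply for the shortlist?**

It may be incomplete. Host GTP-binding proteins add background, and overexpressed ones can widen a plate's spread. A regulator that binds pppGpp selectively could therefore score below 2.5, and retesting the fourteen hits would never find it.

**2. What should happen before any gene is deleted?**

Rescreen every lysate with 100 µM unlabeled GTP, after checking that it lowers empty-vector and GTPase signals while sparing a known selective binder. Calculate Z = (fraction bound − plate mean)/plate standard deviation within each plate and condition, omitting controls. Keep wells above 2.5 in either pass, since GTP also suppresses real targets that bind both nucleotides. Inspect raw fractions, confirm binding with purified proteins and then choose deletions.

**3. If no regulator appears, is the indirect model established?**

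No. Poorly expressed proteins can still be missed. Evidence that the second pass adds targets is also thin, so its usual yield is unknown. The model would remain a hypothesis for the deletions to test.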